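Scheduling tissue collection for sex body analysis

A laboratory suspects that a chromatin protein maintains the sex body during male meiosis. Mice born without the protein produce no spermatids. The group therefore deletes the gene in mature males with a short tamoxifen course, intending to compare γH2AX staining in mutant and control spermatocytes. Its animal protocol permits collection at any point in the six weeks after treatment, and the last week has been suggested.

The proportion of protein-free spermatocytes may peak within days. Protein turnover requires no division, and when depleted cells die without successors, a six-week sample mainly displays the sex bodies of unrecombined cells.

Run a preliminary series on days 0, 2, 4, 6 and 8 after dosing ends, recording pachytene numbers per tubule and protein staining in each cell. Harvest as soon as negative cells predominate, while numbers still resemble those of tamoxifen-treated controls. No date is established for all genes, so let this series decide, and confirm depletion in every animal.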